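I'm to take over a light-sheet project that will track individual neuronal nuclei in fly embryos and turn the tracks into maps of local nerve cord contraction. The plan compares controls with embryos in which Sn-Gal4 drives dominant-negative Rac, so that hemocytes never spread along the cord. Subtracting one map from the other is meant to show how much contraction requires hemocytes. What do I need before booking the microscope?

I need embryos with no hemocytes at all. The Rac embryos keep theirs in the head, still able to secrete and signal, and that can hinder condensation more than losing them does. However precise my tracking, the subtraction could overstate the requirement.

I'll cross srp^AS into the nuclear marker line, verify that head and cord both lack hemocytes, and image about ten age-matched embryos from each of the three groups. If the Rac cords contract less than the cell-free cords, I'll use the cell-free map for the subtraction.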